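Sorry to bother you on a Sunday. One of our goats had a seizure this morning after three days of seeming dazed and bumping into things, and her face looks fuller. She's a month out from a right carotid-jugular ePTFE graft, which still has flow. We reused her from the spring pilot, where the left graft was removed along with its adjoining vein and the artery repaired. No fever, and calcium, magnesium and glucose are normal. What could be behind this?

My best bet is venous hypertension of the head with brain swelling, and she needs your vet now. Goats depend heavily on their external jugulars. Her left is gone, and her right is carrying arterial flow. Neointimal hyperplasia can narrow that vein within a month, with ePTFE as with other grafts. A stenosis or clot on the heart side of the venous anastomosis would drive that flow up into her head, so a flowing graft doesn't reassure me.

Keep her head raised, remove any collar or neck wrap, avoid large fluid loads, and use a leg vein for access. Have diazepam ready, about 0.5 mg/kg slowly IV under the vet's direction.

Collateral veins may compensate in some goats, so confirm the cause. The quickest test is duplex of the graft and right jugular down to the thoracic inlet. Reversed, pulsatile flow toward the head, especially with narrowing or clot below, strongly supports it. The fix is urgent graft ligation, preserving the jugular. If the vein itself is obstructed, it may also need angioplasty or thrombectomy.

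If drainage looks normal, consider these, though none explains the face well:

- Carotid steal or embolism is possible with both arteries operated on, so scan both. Steal also calls for ligation.
- Polioencephalomalacia causes blindness and seizures. Thiamine, 10 mg/kg IM every six hours, is safe enough to start now regardless.
- Listeriosis or a brain abscess can occur without fever. Circling, facial droop or fluid around the graft would justify cultures and prompt antibiotics.

If she keeps seizing, goes down, or can't be treated today, discuss euthanasia, with necropsy of the brain and neck veins, including sections of the venous anastomosis. Check any other reused or bilaterally grafted goats today, and hold off grafting any with only one jugular.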